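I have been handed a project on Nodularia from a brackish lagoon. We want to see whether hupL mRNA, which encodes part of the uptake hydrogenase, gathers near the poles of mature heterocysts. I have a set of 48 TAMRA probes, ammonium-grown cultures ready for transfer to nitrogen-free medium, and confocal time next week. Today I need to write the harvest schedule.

Most people would harvest once at 24 hours, when heterocysts should look finished, and give up on mature cells if nothing lit up. That could put my only sample at the worst time. Anabaena heterocysts can lose detectability at about one day and regain it by about two. A fresh envelope probably keeps probes out better than an aged one. Nodularia builds an envelope too, so I should allow for a similar gap.

First, I will collect at 12, 18, 24, 36 and 48 hours, keeping spare culture in case this organism develops more slowly. A blank harvest will not cancel the later ones.

Second, I will fix everything in formaldehyde and hold it in 70% ethanol for an hour on the bench, four hours at 4°C, and another hour on the bench. Each harvest gets a hupL aliquot, an unprobed aliquot and a ribosomal RNA aliquot to test entry. I will also freeze cells for RT-qPCR.

Third, I will excite at 561 nm, record probe emission at 565–580 nm and pigments at 660–700 nm, and take brightfield images.

Fourth, I will classify cells with the probe channel hidden. Otherwise I might call every bright cell on day two a new proheterocyst and throw away exactly what I need. Low pigment plus a thick envelope means mature, whatever the probe shows.

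Fifth, I will tabulate the fraction labeled for each class and harvest, using unprobed heterocysts of the same stage as background. Intensities will be only semiquantitative. Then I can compare poles with cell centers.

I cannot count on the borrowed timings, which rest on one strain and protocol, and the leakiness is only an inference. My ribosomal series should show whether access dips here. If only a few mature cells label, I will say that their pattern may be peculiar to aging cells.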